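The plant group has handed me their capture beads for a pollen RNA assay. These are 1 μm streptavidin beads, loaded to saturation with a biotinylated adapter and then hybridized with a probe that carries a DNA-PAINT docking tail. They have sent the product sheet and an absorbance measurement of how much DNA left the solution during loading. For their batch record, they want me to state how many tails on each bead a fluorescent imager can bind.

A quick answer from the product sheet could be a thousand times too high. Beads assembled this way may offer only hundreds of usable tails despite a capacity near 300,000. Absorbance won't rescue me, because it includes strands that imagers never reach. The shortfall is known from just one bead product, so I need to measure this batch.

I'll image entire beads with HILO illumination and astigmatism, using 100 ms frames. Assuming the origami on-rate of 10⁶ M⁻¹ s⁻¹, 500 pM imager for half an hour gives 0.9 visits per tail. After locating beads by autofluorescence and extracting well-shaped clouds with DBSCAN, I'll join localizations in successive frames into single events unless they are separated by more than the mean lateral uncertainty.

Some tails will be visited twice and others never. I'll therefore simulate event totals for a range of tail numbers, using the imager's binding and unbinding rates, and invert that curve for each bead. Events divided by 0.9 should come close.

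The answer must survive halving the movie and changing concentration, and noncomplementary tails should stay nearly dark. I'll record the distribution as origami-equivalent accessible sites, along with the fraction of beads resembling background.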